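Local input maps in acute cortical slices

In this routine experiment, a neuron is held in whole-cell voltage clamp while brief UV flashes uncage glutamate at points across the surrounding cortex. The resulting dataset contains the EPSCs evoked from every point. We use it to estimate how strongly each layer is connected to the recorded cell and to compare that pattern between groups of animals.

1. Express halorhodopsin in parvalbumin (PV) interneurons by injecting PV-Cre mice 2–4 weeks before slicing, and confirm that it spans the grid. Flashes drive these cells first, and they seem to block excitatory neighbors from spiking, so ordinary maps read unevenly low.
2. Leave GABA-A receptors unblocked, because blocking them makes the slice epileptiform.
3. Bracket every flash with 593 nm light, beginning 7 ms before and ending 60 ms after. Use enough to stop evoked firing in labeled cells recorded cell-attached, since surviving spikes keep input hidden.
4. Map each neuron near −60 mV with the yellow light on and off. The evidence for this effect is slim, and the pairing tests it in your tissue.
5. Score EPSC amplitudes with 3–25 ms onsets, since earlier events are direct. From their sum, take away spontaneous rate × mean amplitude × 22 ms.
6. Check that EPSC rates normalize in about 10 ms, to guard against polysynaptic recruitment.
7. Report the silenced map as a lower bound on connectivity, with layerwise silenced-to-control ratios. Use the control map if you want net drive with inhibition intact.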